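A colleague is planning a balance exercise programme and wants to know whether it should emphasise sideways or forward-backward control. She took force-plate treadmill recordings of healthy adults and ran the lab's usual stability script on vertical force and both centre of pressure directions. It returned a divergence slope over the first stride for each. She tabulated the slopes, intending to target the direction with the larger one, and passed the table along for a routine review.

The table cannot yet support that choice, because its columns describe different portions of their curves. By one stride, vertical force has generally finished its rapid rise, which takes some 0.5–0.75 stride. Sideways centre of pressure keeps climbing until about 1.5–2 strides, and the forward-backward signal continues beyond that. The latter repeats with every step, so its period gives no warning. Slow wandering along the belt might explain this, but that idea is untested.

I recommend the following reanalysis.

1. Return to the unfiltered recordings, select 150 strides from each, and resample by spline at 200 points a stride.
2. Reconstruct each signal's state space, with the lag at its first mutual information minimum and the dimension checked by false nearest neighbours. Five commonly suffices.
3. Give each state its nearest partner from another cycle, and compute their average natural log distance, y(t), over the following strides.
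4. Lengthen the plots until all have flattened. The durations I quoted are impressions from a single setup and need confirming here.
5. Replace the one-stride window. Writing R for max(y) − y(0), fit from the first time y exceeds y(0) + 0.1R until it first exceeds y(0) + 0.9R. Record the gradient per stride.
6. Superimpose each fit to verify that it covers the fast rise. If a prolonged shallow climb accounts for most of R, flag the curve as unsuited to this rule.
7. Recompute with, for example, 15–85% limits and a different curve length, and examine walking speed as a covariate.
8. Retain the original slopes for comparison with earlier work, as the new ones are more consistently defined but not established as more reliable.

If the order of the directions changes with reasonable settings, it should not steer the programme. Even a stable order shows only which signal diverges faster, so the benefit of training that direction would still need testing.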